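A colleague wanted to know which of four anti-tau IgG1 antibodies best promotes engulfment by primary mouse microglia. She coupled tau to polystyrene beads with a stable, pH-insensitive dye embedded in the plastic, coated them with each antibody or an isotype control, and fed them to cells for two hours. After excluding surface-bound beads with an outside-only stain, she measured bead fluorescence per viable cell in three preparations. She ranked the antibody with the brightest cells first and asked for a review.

The usual approach equates brighter cells with greater uptake, and its flaw is that cells may destroy the thing being measured. That matters when microglia receive low-dose insoluble tau for hours and are then immunostained for it. Fcγ receptor engagement promotes lysosomal clearance, so a good antibody can leave less stain, and one should score tau lowering.

Here, however, the signal comes from dye inside polystyrene. Lysosomes can digest the tau coat, but the bead and its fluorescence remain. Faster digestion cannot make an effective antibody look weak, so her reading is right.

She should finish the analysis as usual. Subtract the background of cells given no beads, divide each candidate's internal bead fluorescence per viable cell by the isotype value from the same preparation, and rank from highest to lowest. Showing all three preparations will reveal whether the leader is consistent. She has already excluded beads stuck to the surface. The ranking can be reported as engulfment of tau-coated beads, which is what she set out to measure.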